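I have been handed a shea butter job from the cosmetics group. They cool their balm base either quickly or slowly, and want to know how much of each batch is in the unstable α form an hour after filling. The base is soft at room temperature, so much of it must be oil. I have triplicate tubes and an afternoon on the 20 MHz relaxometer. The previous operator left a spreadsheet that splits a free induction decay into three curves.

I should acquire 100 µs of free induction decay plus a CPMG train covering the oil's relaxation, then fit them together with range-restricted distributions. The spreadsheet could invent α, because its lone Gaussian can absorb whatever its lone β/β′ curve misses. In a soft fat, that can reverse which polymorph appears dominant. An α time constant of 8–10 µs would give it away.

So I will confine α to 20 Gaussians, exp[−½(t/T)²], evenly spaced over 11–13 µs. My β/β′ class needs two families. One is 40 evenly spaced curves exp[−½(Bt)²]·sin(At)/(At), with A at 0.145–0.190 rad/µs. The other is 100 log-spaced exponentials at 17–45 µs. Semisolid (50 µs to 2 ms) and liquid (2 ms to 1.2 s) each get another 100.

I will tune B on a well-tempered sample, starting near 0.063 µs⁻¹, and freeze it. Non-negative least squares then supplies amplitudes, which I sum by class and express as shares of the total.

These windows come from cocoa butter and may not suit shea. I need diffraction on both cooling treatments, and even then my numbers are semi-quantitative.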